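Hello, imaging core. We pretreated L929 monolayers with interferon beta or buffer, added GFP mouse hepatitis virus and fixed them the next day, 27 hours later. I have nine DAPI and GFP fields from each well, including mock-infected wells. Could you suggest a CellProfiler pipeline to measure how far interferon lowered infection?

Give the pipeline a branch that finds syncytia without using GFP. By 27 hours, dying fused cells may have lost fluorescence while staying attached, so a green-only score could make your buffer wells look lightly infected and hide protection.

Segment DAPI, retaining clumps, group adjacent nuclei with SplitOrMergeObjects, and filter by size. Adjust until it captures hand-marked syncytia, dark ones included, and almost nothing in equally dense mock wells. Present syncytium count and area alongside GFP area and nuclear count. Real protection should reduce fusion and fluorescence while preserving cells.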